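Anyone sorting brain cells would assume that an event stained above background for the astrocyte marker ACSA-2 is an astrocyte. In adult mouse brain, though, dim events bring neuronal and blood vessel RNA, possibly because astrocyte membrane adheres to other material. Being positive for a marker does not establish identity, and the target inherits the traits of whatever accompanies it.

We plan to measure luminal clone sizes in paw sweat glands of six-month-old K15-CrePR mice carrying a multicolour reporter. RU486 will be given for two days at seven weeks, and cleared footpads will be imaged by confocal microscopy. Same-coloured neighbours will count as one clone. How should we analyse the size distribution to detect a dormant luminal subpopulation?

The analysis assumes that every coloured founder was luminal, just as the sort assumes that every event is an astrocyte. Slow-cycling myoepithelial cells could join the sample and remain as single cells, creating a false dormant class. A brightness gate helps the sorter, but cannot help here, because recombination is all or nothing.

K15 appears to extend to myoepithelial cells as glands mature, even with so short a pulse. Experience varies among labs, so test this before fitting distributions.

1. Give RU486 daily on postnatal days 5–9, at a dose piloted for sparse labelling.
2. Stain day-22 paws for K18 and smooth muscle actin, and examine an adult-induced pilot too.
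3. Continue if early labelling is essentially all luminal.
4. Age littermates to six months without redosing, and compare clone sizes with the day-22 baseline to allow for developmental growth.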